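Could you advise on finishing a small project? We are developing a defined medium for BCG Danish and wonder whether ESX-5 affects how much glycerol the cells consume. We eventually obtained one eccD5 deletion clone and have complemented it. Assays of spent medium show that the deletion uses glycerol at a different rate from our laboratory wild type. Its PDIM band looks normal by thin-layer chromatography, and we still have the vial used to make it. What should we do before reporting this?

Find out whether that clone's outer membrane is intact. BCG normally needs ESX-5 to grow, so your selection may have picked a cell whose leaky envelope made the system dispensable. A normal PDIM band excludes only one cause of that.

1. Revive the exact parent from that vial, and grow it beside the deletion and complemented strains. The complemented strain matters most, because it regains the gene while keeping any background defect. Include a PDIM-deficient or MspA-expressing leaky control if you can.
2. At an OD600 of 1.0, dilute each culture tenfold into 0.5% agar at 37°C. Pour 10 ml over each 7H10 plate, making at least three plates per strain.
3. Apply a disc with 200 µg ampicillin and 25 µg clavulanic acid, which blocks the native beta-lactamase. Both must cross the outer membrane to act. These amounts come from M. marinum, so confirm that they distinguish your parent from the leaky control.
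4. Wait for continuous lawns and calculate each inhibition area as π × (diameter/2)². There is no accepted cutoff, so use replicate scatter and the control as your scale.

If both derivatives are hypersensitive, verify that complementation restored PE_PGRS secretion. If it did, a secondary defect is likely. Repeat the glycerol assay with all three strains, attribute to eccD5 only what complementation reverses, and state that the leaky background limits the conclusion and may hide uptake defects.

If both resemble the parent, they pass, although other mutations remain possible and you should reconfirm the deletion. Hypersensitivity in the deletion alone would, unexpectedly, implicate eccD5 itself.

Evidence for leakiness with normal PDIM is thin, and extending it to BCG is an extrapolation. Slow growth or altered peptidoglycan can also widen zones, so back up a marginal result with ethidium bromide uptake.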